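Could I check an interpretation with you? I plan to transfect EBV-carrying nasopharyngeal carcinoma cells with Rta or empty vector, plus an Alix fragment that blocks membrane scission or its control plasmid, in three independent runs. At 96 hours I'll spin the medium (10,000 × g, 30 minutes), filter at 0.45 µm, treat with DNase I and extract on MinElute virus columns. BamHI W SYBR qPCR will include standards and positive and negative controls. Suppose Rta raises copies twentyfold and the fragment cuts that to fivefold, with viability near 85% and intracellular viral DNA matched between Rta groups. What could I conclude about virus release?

The qPCR responds to BamHI W DNA that stays in the supernatant, passes the filter and survives DNase. Virions qualify, but so could DNA sheltered in debris, vesicles or naked capsids.

Debris deserves consideration because lytic cells contain abundant unpackaged genomes. If no virions were released, leakage alone could raise the signal with Rta. However, the spin and filter remove large fragments, and DNase, given adequate magnesium and calcium, destroys most exposed DNA. Leakage also explains the fragment's effect poorly. With viability and intracellular viral DNA matched, both Rta groups should contribute similar backgrounds, whereas this explanation needs at least a fourfold difference. A shared background would actually make the inhibition look smaller than it is.

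Vesicles are a subtler possibility, since Alix also participates in their formation. To produce this result without any change in virus release, they would have to carry at least three quarters of the protected DNA in the Rta control. That is unlikely in productively induced cells, where capsids package and export genomes efficiently, although a minor contribution is plausible.

The reasonable conclusion is that Rta induces virus release and that the fragment reduces it by about 75%, or about 79% after subtracting the uninduced baseline, measured as DNase-resistant genomes. Matched intracellular DNA places the defect after genome replication, consistent with a role for Alix-dependent scission in maturation or egress. The assay does not establish infectivity or distinguish among packaging, nuclear egress, envelopment and final exit as the affected step.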